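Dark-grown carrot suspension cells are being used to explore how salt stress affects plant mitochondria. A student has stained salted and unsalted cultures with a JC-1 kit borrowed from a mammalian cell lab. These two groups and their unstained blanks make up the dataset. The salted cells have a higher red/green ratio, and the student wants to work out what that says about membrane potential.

No sample shows what a deliberate loss of potential looks like in these cells. To see why that matters, follow the signal.

JC-1 is a cation that collects in polarized mitochondria. Its monomers emit green light, and its aggregates emit red. The background-corrected ratio R = red/green thus depends on potential, but also on dye entry, efflux and aggregation.

Forming F = R(treated)/R(control) cancels fixed instrument factors. It cannot cancel changes in dye handling caused by treatment. Hence F > 1 implies hyperpolarization only if R rises with potential and those other changes are small.

The first condition predicts that an uncoupler will give F clearly below 1. This can fail: in *Prototheca wickerhamii*, CCCP can raise R, although the evidence is slight and predicts nothing about carrot.

The student should therefore stain a CCCP titration alongside salted cells and matched vehicle controls. A clear fall provisionally supports the usual reading, to be confirmed by another probe passing the same test. Anything else leaves only possible perturbation of unknown direction. Reversing the scale would assume the very dependence on potential that remains unproven.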